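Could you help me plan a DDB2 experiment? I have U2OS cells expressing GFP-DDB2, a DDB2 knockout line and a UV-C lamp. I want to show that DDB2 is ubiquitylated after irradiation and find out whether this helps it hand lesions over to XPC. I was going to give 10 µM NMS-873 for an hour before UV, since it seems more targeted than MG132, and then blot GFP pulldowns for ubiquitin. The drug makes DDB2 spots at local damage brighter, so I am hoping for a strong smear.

Leave the drug out of your first experiment. NMS-873 pretreatment can strongly suppress UV-induced DDB2 ubiquitylation, just as MG132 can. Both probably leave ubiquitin stuck in old conjugates, with little available when the damage arrives. Your brighter spots show retention, and the retained DDB2 may actually carry less ubiquitin. Depletion remains an inference and other labs have had mixed results, so test this in your own line.

First, give 30 J/m² UV-C and lyse under denaturing conditions at 15 minutes. Include a nuclease digestion to recover the chromatin-bound protein. Bracket that time with a few other harvests to locate your peak.

If you still want the inhibitor, run your pretreatment beside vehicle and beside drug added at or just after UV. Adding it late is logical but untested, so keep that schedule only if it beats vehicle.

Give every treatment an unirradiated partner. Divide each ubiquitin signal by the GFP-DDB2 recovered, then divide by the same ratio for unirradiated vehicle. Also examine XPC ubiquitylation and, if possible, free ubiquitin. Losing both would point to a general shortage.

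For the handover question, rescue your knockout with either wild-type DDB2 or DDB2 lacking its first 40 residues, at similar expression levels. The deletion should remove detectable UV-induced ubiquitylation, and you should expect residence at damage to lengthen modestly, by roughly a third. Verify that the mutant still assembles its ligase complex and supports XPC ubiquitylation. Then compare DDB2 residence and the recruitment of XPC and TFIIH.

Finally, treat the mutant cells with NMS-873. If DDB2 recruitment stays the same while XPC and TFIIH recruitment fall further, the drug is doing something beyond retaining DDB2, plausibly impairing XPC ubiquitylation. Your knockout alone cannot separate these effects, because removing DDB2 also abolishes that modification.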